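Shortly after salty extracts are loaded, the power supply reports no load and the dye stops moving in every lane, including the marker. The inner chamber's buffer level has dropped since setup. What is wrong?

The inner chamber is leaking. Once the buffer falls below the top of the short plate, it loses contact with the gel and the circuit opens, which stops every lane and gives the no load error. Salt can distort lanes, but it wouldn't cause this.

Switch off, unplug the leads and gently refill the inner chamber with running buffer until the wells are well covered. If the current returns, you have confirmed it. To finish this run with a slow leak, fill the outer tank to nearly the same height so there is little pressure driving it, keeping the two buffers from meeting over the top. If the pause was short and the samples had entered the gel, they should be fine, perhaps slightly diffuse.

If it drains quickly, reseat the gel. Most often the plates are misaligned or not clamped squarely, so check that the short plate faces inward and that a second gel or buffer dam closes the other side. Then look for a twisted, worn or wrong-way gasket, or a chipped plate, and replace anything damaged. Samples still in the wells will probably need reloading.

Next time, fill only the inner chamber and watch it for five minutes before loading, so that a leak costs you nothing but buffer.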